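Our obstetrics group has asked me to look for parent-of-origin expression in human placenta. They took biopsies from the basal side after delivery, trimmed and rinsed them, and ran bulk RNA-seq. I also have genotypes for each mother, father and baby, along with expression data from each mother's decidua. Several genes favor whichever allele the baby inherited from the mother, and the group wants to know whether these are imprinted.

Reads from a basal biopsy come from two people, because trophoblast invades the uterine lining and trimming cannot remove the maternal cells interwoven with it. Those cells have specialized transcripts that get diluted in a piece of whole decidua. A low decidual level therefore gives me little reassurance, and neither does a low level in blood.

I'll use sites where the mother is homozygous and the baby heterozygous. There, a biallelic gene reads (1 + f)/2 maternal, where f is the mother's contribution to that gene's RNA. If she contributes half, I get 75%, family after family.

I'll still correct against decidua, but that only handles genes the reference represents fairly. For each remaining maternal candidate, I'll check spatial data or stain sections for its RNA, looking at maternal cells next to extravillous trophoblast. Expression on both sides leaves the question open. Then I'll count alleles in trophoblast cells whose fetal genotype is verified at other loci.

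Until then, I'll withhold these imprinting calls and report a maternal tissue bias that could come from either interface cells or imprinting.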